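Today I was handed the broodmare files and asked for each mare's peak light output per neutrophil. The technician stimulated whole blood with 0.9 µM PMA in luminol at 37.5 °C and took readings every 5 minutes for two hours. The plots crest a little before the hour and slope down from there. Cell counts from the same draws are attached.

The obvious move is to take each mare's highest reading and divide it by her neutrophil count. That fails when recording stops during the rise, as happens if horse blood, which peaks around 50–60 minutes under these conditions, gets a short window meant for mammals peaking at 10–15. I would want at least 90 minutes and a visible downturn. These files cover 120 minutes and the curves fall well before the end, so the maxima are real peaks. I will do the ordinary calculation and send the table.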